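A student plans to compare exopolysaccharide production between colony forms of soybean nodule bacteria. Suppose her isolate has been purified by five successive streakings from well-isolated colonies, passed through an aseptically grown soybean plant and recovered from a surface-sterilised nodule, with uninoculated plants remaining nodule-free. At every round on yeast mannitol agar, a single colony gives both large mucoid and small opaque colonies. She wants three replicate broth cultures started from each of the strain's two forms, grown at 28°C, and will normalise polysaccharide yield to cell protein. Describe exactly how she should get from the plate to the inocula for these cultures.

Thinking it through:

What must hold for this comparison to work? Each flask must contain mostly the form on its label. Picking a colony assumes that it grew from one cell and will breed true. Yet her colonies keep giving both forms.

Do five streakings prove purity? Not here. Cells embedded in slime can travel together under a loop, so an isolated colony can start from a mixed clump. Does the plant passage settle it? No. A nodule can hold more than one occupant, and clean control plants say nothing about a companion in the inoculum. Protein normalisation would not reveal one either.

Could one strain be switching? Yes, but she hasn't separated single cells well enough to know. I think a persistent mixture is a serious risk, so I wouldn't inoculate straight from these plates.

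What would I do instead? I would suspend a young colony of each form separately in sterile diluent with about 0.01% Tween 80. I would vortex with glass beads until microscopy shows single cells. Then I would spread serial dilutions on yeast mannitol agar at 28°C and wait ten to fourteen days for slow growers. I would repeat this from sparse plates, keeping three separate colonies of each form.

How would I read the result? If the forms now breed true, clumping was the likely cause. I would compare their genomic fingerprints before calling them one strain. If dispersed cells still give both forms with matching fingerprints, switching is likely, and yields need reporting alongside the proportions plated at harvest.

So she should start only from those dispersed, replated and identified colonies. She should grow each in its own detergent-free yeast mannitol starter to exponential phase, wash the cells, and inoculate the six flasks at equal cell protein.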